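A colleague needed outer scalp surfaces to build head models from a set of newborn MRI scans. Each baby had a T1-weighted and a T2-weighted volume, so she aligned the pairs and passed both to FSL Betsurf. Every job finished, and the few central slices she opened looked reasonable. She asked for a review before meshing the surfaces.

The step to reconsider is supplying T2. In newborns it can nearly double Betsurf's mean scalp error and more than double the 95th percentile, from preterm ages through term. One untested explanation is that the fainter scalp on T2 draws the fit away from an edge that T1 shows well.

She should rerun Betsurf with T1 alone as a comparator and make automatic thresholding her first candidate. The T1 threshold should maximise w0 × w1 × (m0 − m1)², where w is the voxel fraction and m the mean intensity on either side. She can then fill the mask in all three planes and take its one-voxel boundary. This tends to match T1-only Betsurf on average, with much smaller worst errors.

A few slices can miss local failures of a centimetre. Since the evidence is limited, she should trace some heads across her age range, measure nearest-boundary distances both ways, and compare means, 95th percentiles and maxima. Where means are close, the smaller extremes should decide. T2 belongs back in only if it measurably helps.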